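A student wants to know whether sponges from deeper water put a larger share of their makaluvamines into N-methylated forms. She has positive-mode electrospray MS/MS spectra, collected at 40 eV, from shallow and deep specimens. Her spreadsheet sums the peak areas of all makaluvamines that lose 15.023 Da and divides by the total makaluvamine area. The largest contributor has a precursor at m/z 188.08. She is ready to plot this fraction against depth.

**1. Does her fraction measure N-methylation?**

No. Methyl-free pyrroloiminoquinones can also lose •CH₃ and CH₄ at this energy, apparently because their core rearranges.

**2. Where does her largest contributor belong?**

Its mass fits unmethylated makaluvamine I (188.0818), so counting it inflates the fraction.

**3. How should she rebuild the numerator?**

She should include features whose precursor formulas and core fragments both show an extra CH₂ (14.0157 Da), or which match N-methyl reference spectra. These calls are putative, so she should test them with makaluvamine I and A standards and report unresolved features separately.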